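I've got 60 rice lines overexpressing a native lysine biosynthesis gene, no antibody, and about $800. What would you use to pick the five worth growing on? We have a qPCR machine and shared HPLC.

I'd choose on free lysine by HPLC, because feedback inhibition and lysine breakdown make transcript a poor predictor.

Assuming grain is the target, grind 10 to 20 mature seeds per line, extract about 50 mg in 0.1 M HCl, and derivatize with OPA, using norvaline as internal standard. Run all 60 once alongside several wild types, then repeat the best 12 in triplicate. That's about 100 injections, feasible at roughly $5 each, so check your facility's rate first.

Spend the remainder on qPCR of the finalists, and keep five fertile, independent events with normal grain. Segregating seed dilutes the signal, so don't split hairs over rankings.

If HPLC costs more, use qPCR first, in a tissue where the promoter is active, and measure lysine in the top 20.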